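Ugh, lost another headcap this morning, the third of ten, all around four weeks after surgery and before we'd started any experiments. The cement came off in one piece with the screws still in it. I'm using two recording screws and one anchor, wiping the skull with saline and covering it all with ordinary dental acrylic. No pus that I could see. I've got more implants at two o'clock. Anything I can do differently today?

My best bet is that the cap never bonded to the skull. Ordinary acrylic barely adheres to bone, especially when it's damp, so three screws take all the load and gradually work loose. Today I'd prepare the skull more thoroughly and add an adhesive base layer.

Scrape off all the periosteum, clean briefly with 3% hydrogen peroxide while avoiding the skin, and rinse. Stop any bleeding, lightly crosshatch the bone with a scalpel and let it dry completely. Cover the skull and screw bases with C&B Metabond or Super-Bond, then build up with acrylic once it has set. If you can't borrow either by two, a thin, fully cured coat of cyanoacrylate is a useful fallback.

Add one or two anchors, spread across different skull plates. Drill slightly undersized holes in short bursts, because overheated bone resorbs over the following weeks. Each screw should bite firmly without pressing into the brain, and if one spins, use a fresh hole. Keep the cap low and the cement off skin and muscle.

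Have a look at this morning's cap first. A smooth underside or a layer of soft tissue fits poor bonding. Pieces of bone on the screws suggest a snag, so check hopper and lid clearance. Soft, discoloured bone or a bad smell suggests infection, which is possible without pus and calls for a culture and a review of asepsis.

If that mouse hasn't been dealt with, it needs the vet now or euthanasia under your protocol. Check the other seven for wobble or gaps at the margin, and support the cap whenever you plug in.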